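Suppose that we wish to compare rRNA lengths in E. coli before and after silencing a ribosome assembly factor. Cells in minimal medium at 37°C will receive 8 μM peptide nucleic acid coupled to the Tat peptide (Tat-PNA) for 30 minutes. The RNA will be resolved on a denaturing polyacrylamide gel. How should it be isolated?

The two samples differ both in their biology and in what accompanies them into the extraction tube. In any such comparison, a procedure that is faithful for the first sample may distort the second.

Salmonella supplies a specific warning. After Tat-PNA exposure, hot formamide extraction gives a pronounced, unexplained shift in 23S and 16S that persists through columns, while lysozyme extraction does not. In E. coli this remains a suspicion, but such a shift could be mistaken for defective rRNA processing.

Begin, therefore, with 0.5 mg/mL lysozyme in TE, pH 8.0, for 5 minutes at room temperature. Add 3.5 volumes of RLT buffer and ethanol to 60%, then purify on miRNeasy columns. Test the procedure on cells given each whole conjugate, targeting and scrambled, because free Tat and other carriers can miss the artifact. The scrambled sample should match untreated RNA. If it does not, compare lysis methods on one divided culture, with identical columns, before assigning any lengths.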